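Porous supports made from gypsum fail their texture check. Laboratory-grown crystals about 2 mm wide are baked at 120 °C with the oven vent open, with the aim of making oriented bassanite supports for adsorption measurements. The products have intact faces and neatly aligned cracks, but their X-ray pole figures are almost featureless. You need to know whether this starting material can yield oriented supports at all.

Grind a fresh batch to micrometre size before baking, and assess individual grains by electron diffraction. Millimetre crystals apparently retain water in internal cavities even with the vent open. Gypsum dissolves there and bassanite precipitates in random directions, swamping the signal from the oriented surface. Fine grains let water escape, so orientation can survive. Crushing the baked supports will not restore it.

Heat powder that passes a 35 µm sieve in an open dish for one hour at 130 °C. Complete conversion removes 15.7% of the mass, while a loss approaching 20.9% signals soluble anhydrite. Keep the product under dry nitrogen, then deposit it from absolute ethanol onto carbon-coated TEM grids.

Use short exposures at several positions on several grains. A porous grain that started as one crystal and gives a single bassanite spot pattern supports inherited alignment. Rings that emerge during viewing may be beam-generated CaO and need indexing.

The largest usable size has not been established. If you need bigger supports, bake a range of thicknesses and examine them all with the same technique.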